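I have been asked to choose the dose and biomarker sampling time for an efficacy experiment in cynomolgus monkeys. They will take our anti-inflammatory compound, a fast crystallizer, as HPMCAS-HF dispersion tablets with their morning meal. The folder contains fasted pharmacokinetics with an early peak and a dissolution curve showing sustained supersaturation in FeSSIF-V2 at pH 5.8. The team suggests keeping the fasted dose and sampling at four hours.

Release from HPMCAS-HF at pH 5.8 can hide a collapse at 5.0–5.5, which fed monkey intestines also reach. Before choosing anything, I will test tablets and a crystalline control in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, then inspect the residues. If acidity holds the dispersion to crystalline solubility and leaves crystals, without affecting the control, our dose may fall short and four hours may be far too early. Evidence is too limited for calculating a correction, so I would measure fed exposure first.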